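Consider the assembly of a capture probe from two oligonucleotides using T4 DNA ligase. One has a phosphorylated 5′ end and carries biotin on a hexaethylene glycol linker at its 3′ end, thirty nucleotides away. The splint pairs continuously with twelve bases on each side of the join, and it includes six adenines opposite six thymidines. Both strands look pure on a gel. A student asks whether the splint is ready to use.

The splint can be used as designed. Adenine runs cause trouble when they lie unpaired opposite a flexible tether at the junction, where their stacking can hold the reacting ends beyond the tether's reach. That arrangement calls for a short thymidine spacer. Here the linker is at the far end of the probe, and every adenine in the run has a partner, so the ligase sees an ordinary nicked duplex. Anneal the strands, ligate in standard buffer and confirm the full-length product on a denaturing gel. Substituting thymidines would only introduce mismatches.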